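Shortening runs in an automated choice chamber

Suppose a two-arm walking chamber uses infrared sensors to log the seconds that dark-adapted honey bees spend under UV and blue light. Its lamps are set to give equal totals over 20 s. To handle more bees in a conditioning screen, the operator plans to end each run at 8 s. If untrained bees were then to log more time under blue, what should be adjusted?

Most people would first inspect the UV lamp and repeat the 20 s calibration. That will return the same settings and the same problem. Walking honey bees tend to enter blue before time-matched UV, and with unfamiliar colours UV overtakes only around halfway through. An 8 s run captures blue's lead and cuts off the recovery.

To correct it, calibrate on the window you will score:

1. Fix the run at 8 s, with time per arm as the readout.
2. Test several intensity ratios in untrained bees, looking for equal totals within those 8 s.
3. Confirm the best ratio in fresh bees. Extract first entries and occupancy per second separately from the sensor log, since equal totals guarantee neither.
4. In the screen, compare conditioned bees with controls given identical light exposure, instead of with 50:50. Exposure alone reduces time in a colour relative to a novel one.

If the short match holds in fresh bees, adopt it. If it fails, restore the original settings and score the full 20 s.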